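Dear Mira,

The genetic driver Atoh1-CreERT2 is meant to mark Merkel cells, the touch sensors of mouse skin. In the mouth it can mark mostly other cells, which also respond to pressure, so convincing recordings get assigned to the wrong type. Selectivity belongs to a tool and a setting together, and strengthening the label is unlikely to restore it. Now to your proposal.

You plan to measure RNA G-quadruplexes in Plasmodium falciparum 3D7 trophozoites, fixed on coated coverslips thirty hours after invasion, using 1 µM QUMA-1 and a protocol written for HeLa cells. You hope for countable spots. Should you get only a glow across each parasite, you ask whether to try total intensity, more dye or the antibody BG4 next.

Each fallback assumes that a probe keeps its meaning after a move, although unfamiliar material may hold other things that it marks. Going from HeLa to parasite is your journey from skin to mouth, and your bystander turns out to be DNA. Total intensity would exaggerate the RNA, and extra dye gives no reason to expect better discrimination. Merkel cell researchers can change drivers, but BG4 offers you no such escape, since it binds DNA quadruplexes too.

In fixed P. falciparum, much of the QUMA-1 glow appears nuclear and is removed by DNase, while RNase removes only some. So find its source next. Treat permeabilised coverslips for an hour at 37°C with DNase at about 0.12 U/µl, RNases A and T1, both, or buffer alone. Check DNA digestion with DAPI. Discount whatever survives both treatments, and pursue only signal that RNase removes and DNase spares.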